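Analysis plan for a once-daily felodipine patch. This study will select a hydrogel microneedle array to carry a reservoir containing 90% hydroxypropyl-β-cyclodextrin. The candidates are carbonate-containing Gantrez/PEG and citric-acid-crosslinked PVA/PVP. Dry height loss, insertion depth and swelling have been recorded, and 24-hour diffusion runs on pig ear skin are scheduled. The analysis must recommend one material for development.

Intact removal will be the primary criterion, because limited evidence indicates that cyclodextrin-rich reservoirs can detach Gantrez/PEG tips despite good dry strength. PVA/PVP is the provisional choice. Each material will spend 24 hours in skin beneath either the real reservoir or a glucose-substituted control. Arrays and unwiped sites will be examined microscopically, and each replicate scored as 100 × tipless needles / starting needles. Loss specific to cyclodextrin will disqualify that pairing. Loss in controls will trigger a review of curing, swelling and handling. Only intact pairings will enter the permeation ranking.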